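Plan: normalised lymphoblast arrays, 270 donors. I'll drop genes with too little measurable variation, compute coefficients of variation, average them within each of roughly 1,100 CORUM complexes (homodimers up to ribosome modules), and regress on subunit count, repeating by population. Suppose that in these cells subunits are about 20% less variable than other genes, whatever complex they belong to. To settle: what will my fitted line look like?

The points will differ greatly in precision. A homodimer's average rests on one gene, while a ribosome module's rests on dozens. If genes were independent, a 25-gene average would scatter about a fifth as widely as a single gene, though co-regulation will make the narrowing less pronounced. The plot will be a funnel, with both the highest and lowest averages among the small complexes.

Could that alone tilt the line? It would need to make the expected average depend on size, but the mean of two genes has the same expectation as the mean of fifty from the same distribution. This holds even though coefficients of variation are right-skewed. Here the 20% reduction applies whatever the complex, and the same gene filter applies at every size, so there is no systematic tilt. Unequal scatter affects the uncertainty of the slope without biasing it, and I can allow for that with robust standard errors.

The fitted line will therefore be essentially flat, with a slope near zero and a height of about 0.8 times the mean coefficient of variation of the other retained genes. If those average 0.10, for example, the line will sit near 0.08 from dimers through to ribosome modules. Each population should give the same picture, perhaps at a slightly different height, with small chance slopes in either direction. The subunits' lower variability will show up as the gap between this line and the non-member average, so I'll draw both.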